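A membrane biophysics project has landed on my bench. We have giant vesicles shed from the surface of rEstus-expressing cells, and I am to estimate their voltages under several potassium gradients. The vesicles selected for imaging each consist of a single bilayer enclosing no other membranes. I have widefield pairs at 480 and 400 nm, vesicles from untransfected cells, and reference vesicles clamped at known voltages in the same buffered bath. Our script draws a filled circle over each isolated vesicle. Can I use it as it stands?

Each vesicle has just one bilayer and nothing membranous inside it, which settles my choice of region. In intact cells, a filled outline can take in sensor held in internal compartments that are dim at 480 nm and bright at 400 nm. That signal pulls the ratio toward depolarized values and survives subtraction of an untransfected control, so there I would measure only the edge located at 480 nm. Here the sensor, a membrane protein, has no internal compartment to occupy. Any sensor light in the middle of the circle comes from the top and bottom of the same bilayer, at the same voltage. The script can stay.

My order of work is as follows.

1. I'll skip roughly the first second of illumination to let photoswitching settle.
2. I'll place the same filled circle on both images, making sure the vesicle has not drifted between exposures.
3. I'll estimate background at each wavelength from nearby bath and use the untransfected vesicles to account for any additional autofluorescence. The weak 400 nm signal deserves the most care.
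4. I'll calculate R by dividing the corrected 480 nm mean by the corrected 400 nm mean.
5. I'll run the clamped vesicles through that script too, confirm that the optical settings match, and fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. Rmax is the upper plateau, ΔR the span, Vhalf the midpoint, and k the slope factor. Curves from separate vesicles ought to lie close together.
6. I'll obtain each unknown from V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], marking ratios near either plateau as unreliable.

After that, I can plot voltage against potassium gradient and hand the results back.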